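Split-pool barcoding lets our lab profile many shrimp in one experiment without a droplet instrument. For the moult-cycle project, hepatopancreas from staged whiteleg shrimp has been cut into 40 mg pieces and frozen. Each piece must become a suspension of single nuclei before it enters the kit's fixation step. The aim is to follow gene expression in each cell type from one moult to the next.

Leave detergent out of this isolation. A conventional preparation involves five to ten minutes of chopping in about 0.03% Tween-20, but this tissue gives up its nuclei simply by thawing in buffer. Tween then attacks them directly, and later fixation cannot repair them. RNase and protease inhibitors should not be relied on for protection.

1. Make a stock of 146 mM NaCl, 10 mM Tris-HCl (pH 7.5), 1 mM CaCl₂ and 21 mM MgCl₂. It supplies the salts for both buffers.
2. For mincing, mix 2 mL stock, 20 µL of 2% BSA and 1.86 mL nuclease-free water. BSA reduces sticking. For washing, mix equal volumes of stock and water, with RNase inhibitor at 40 U/mL to protect transcripts.
3. Transfer the piece from dry ice into 1 mL of mincing buffer on ice, so that the nuclei emerge into cold buffer.
4. Cut with spring scissors for one minute. Pipette for 30 seconds with a P1000 and 30 seconds with a P200. Do not incubate, because the nuclei only need dispersing.
5. Use a 40 µm strainer followed by a 20 µm strainer. The first catches fragments, and the second removes finer debris that would otherwise enter the barcoding wells.
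6. Recover stragglers by rinsing the well and both strainers with 1 mL of mincing buffer, then add 3 mL of wash buffer.
7. Collect the nuclei at 500 g for five minutes at 4°C. Resuspend in 20 µL of wash buffer per milligram, here 800 µL, and count them for fixation.

These are working values with qualitative support from droplet work, so rehearse on spare tissue and inspect stained nuclei before and after fixation. Blebbing calls for gentler handling. If nuclei swell, compare half-strength and full-strength salts. Increase disruption only when nuclei remain visibly trapped, since a low count may mean they were destroyed.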